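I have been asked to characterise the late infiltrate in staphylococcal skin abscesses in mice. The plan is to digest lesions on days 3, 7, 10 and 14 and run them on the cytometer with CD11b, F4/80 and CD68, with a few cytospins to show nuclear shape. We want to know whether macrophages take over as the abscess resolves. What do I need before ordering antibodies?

Above all, I need Ly6G and Ly6C in the same tube as the macrophage markers. In mouse ears infected with at least one strain of vaccinia, Ly6C+Ly6G+ cells stain above CD11b- cells for F4/80 and CD68 on day 5, and preparations enriched for them look mostly mononuclear. They also express a Csf1r-GFP reporter, build up later than the monocytes and form the largest reporter-positive group after day 7. My stains, my cytospins and my assumption that late cells are macrophages would all agree on a misleading name there. I don't know that abscesses behave this way, but two antibodies will let me check.

First, I'll add Ly6G (clone 1A8), Ly6C, a fixable viability dye and an exclusion channel for CD19, CD90 and NK1.1. Surface staining comes before fixing and permeabilising for CD68.

Second, I'll prepare fluorescence-minus-one and isotype controls from abscess digests to place the F4/80 and CD68 boundaries.

Third, I'll select live CD11b+ singlets that are negative in the exclusion channel and plot Ly6C against Ly6G. Only after separating Ly6C+Ly6G- from Ly6C+Ly6G+ cells will I interpret their F4/80 and CD68.

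Fourth, I'll draw the macrophage gate as originally planned and divide the live Ly6G+ events inside it by all the live events inside it. This needs doing on all four days, because a clean gate on day 3 cannot vouch for day 14.

Wherever that share is tiny, this overlap isn't distorting the macrophage count. Wherever it is substantial, I'll give the cells their own column, headed CD11b+Ly6C+Ly6G+. Any claim that they developed from the earlier monocytes would take fate mapping or cell transfer, which our question doesn't require.

I'm ordering the expanded panel and keeping both second-week harvests, and I'll judge macrophage takeover from the Ly6G- cells.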